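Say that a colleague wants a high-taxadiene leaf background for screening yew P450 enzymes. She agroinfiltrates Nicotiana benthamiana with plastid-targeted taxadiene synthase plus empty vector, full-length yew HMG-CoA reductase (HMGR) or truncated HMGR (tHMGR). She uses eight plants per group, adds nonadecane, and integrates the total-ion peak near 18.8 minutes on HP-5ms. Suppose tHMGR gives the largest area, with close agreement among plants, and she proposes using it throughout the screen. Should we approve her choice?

Hold off on adopting tHMGR until she has run it without the synthase and established what is in that peak. HMGR raises a host compound that elutes about 0.1 minute before taxadiene, and tHMGR gives around ten times more than the full-length enzyme. That alone could produce her ranking. Neither form detectably increases taxadiene from the plastid-targeted synthase, although a small change could be hidden by the overlap.

Her replicates, nonadecane and empty vector cannot reveal the error, since the compound rises with the booster. Switching to m/z 272, 257, 122 or 107 won't help either, as both compounds give those ions. She should proceed as follows.

1. Infiltrate synthase alone, each reductase alone, and each reductase with the synthase, all in the same way.
2. Harvest after five days and extract with hexane, keeping nonadecane as the internal standard.
3. Inject 1 μl splitless onto HP-5ms (30 m × 250 μm × 0.25 μm) with helium at 1.0 ml/min. Hold at 80 °C for 2 minutes, ramp at 10 °C/min to 200 °C, and hold for 10 minutes.
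4. Record full scans over m/z 30–300 and inspect the peak, especially its front, for 218, 203, 175 and 147. At low levels the host compound blends into what looks like one peak.
5. Integrate normally only where the reductase-only extract lacks the compound and the combined peak matches taxadiene throughout.
6. Elsewhere, resolve the peaks first. Start by trying another oven program or column on a blend of synthase-only and reductase-only extracts. If separation fails, record the effect on taxadiene as undetermined.

Her real aim is more substrate for the P450s. For that, she should replace HMGR with 1-deoxy-D-xylulose-5-phosphate synthase and geranylgeranyl diphosphate synthase, expect severalfold more taxadiene, and build the screen on that background.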